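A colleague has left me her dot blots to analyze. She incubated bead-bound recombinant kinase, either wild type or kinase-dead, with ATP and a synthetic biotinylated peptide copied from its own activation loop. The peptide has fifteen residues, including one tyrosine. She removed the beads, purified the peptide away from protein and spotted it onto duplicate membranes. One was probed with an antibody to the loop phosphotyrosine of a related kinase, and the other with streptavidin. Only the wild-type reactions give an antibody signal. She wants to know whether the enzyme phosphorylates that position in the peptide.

My first question is what could be binding the antibody in each spot. With a whole autophosphorylated kinase, there may be several phosphotyrosines, all of which vanish in the dead mutant. The expected pattern then appears even if the antibody binds the wrong one. The phospho-HIPK2 (Tyr361) antibody, for instance, still recognizes bacterial DYRK1A after Tyr321 is replaced by phenylalanine. For a sample like that, I would need a site mutant or direct mapping before naming a residue.

These spots contain purified peptide with one tyrosine. The enzyme and its own phosphotyrosines were removed before spotting, so a phosphotyrosine signal has only one possible position. The usual analysis will do.

First, I will check her notes to confirm that both reactions had equal enzyme, peptide and ATP and ran for the same time. That makes catalytic activity the relevant difference between them.

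Second, I will choose unsaturated exposures and measure every spot with the same size of circle, subtracting the nearby membrane background.

Third, I will look at the streptavidin membrane to make sure the peptide was recovered and retained. Any spot near background gets no ratio, because dividing by such a small value magnifies noise.

Fourth, I will calculate the normalized signal as (wild-type antibody signal minus kinase-dead antibody signal) divided by the wild-type streptavidin signal, using equally loaded spots. I will plot each independent reaction separately. These are relative values, since a percentage phosphorylated would require calibrated standards.

Finally, I will name the antibody and write, "The kinase phosphorylates the tyrosine of its activation-loop peptide in vitro." That answers her question about the peptide, and I see no reason to order a phenylalanine version or book mass spectrometry time before sending it.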